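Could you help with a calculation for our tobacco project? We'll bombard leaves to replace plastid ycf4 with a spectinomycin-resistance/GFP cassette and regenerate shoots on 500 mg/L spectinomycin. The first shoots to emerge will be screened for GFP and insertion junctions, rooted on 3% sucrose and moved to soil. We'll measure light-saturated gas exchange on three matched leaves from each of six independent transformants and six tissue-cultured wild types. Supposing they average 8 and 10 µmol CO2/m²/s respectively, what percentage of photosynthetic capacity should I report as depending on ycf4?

You shouldn't report a percentage that depends on ycf4 from this design. The arithmetic gives (10 − 8)/10 = 20% lower assimilation, but your plants will probably still contain working copies of the gene.

A tobacco leaf cell carries thousands of plastid genomes, and bombardment initially transforms only one or a few. The first resistant shoots are usually heteroplasmic, with a mixture of transformed and wild-type genomes, and often chimeric too. Resistance, GFP and junction PCR all show that the cassette is present, but none shows that ycf4 is gone. The remaining copies can supply enough Ycf4 for substantial photosystem I assembly, and once selection stops, the proportions can shift between leaves and sectors. Your 20% could therefore greatly underestimate the effect of complete loss. Six independent lines won't correct this, because they share the same bias.

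Take the lines through further regeneration on spectinomycin, typically two or three rounds, and confirm loss of the wild-type fragment by Southern blot. Uniformly resistant seedlings provide a further check if you can obtain seed. Keep the plants on sucrose in low light meanwhile, because true knockouts may be pale and grow poorly or fail in soil.

Then compare confirmed homoplasmic lines with wild types grown under the same conditions, using each line as one replicate. Until then, report only that primary transformants of undetermined plastid genome composition had 20% lower light-saturated assimilation.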